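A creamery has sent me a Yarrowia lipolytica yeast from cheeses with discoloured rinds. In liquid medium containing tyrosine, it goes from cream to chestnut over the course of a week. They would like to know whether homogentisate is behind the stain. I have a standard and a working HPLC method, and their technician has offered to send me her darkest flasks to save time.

Those flasks could give me a false negative, since their homogentisate may all have become polymer. I would rather start my own and catch the first hint of beige. I will draw supernatant every eight hours from inoculation, acidify and freeze it at once, and inject the first tinted sample with its neighbours. Waiting for convincing colour is risky, because the precursor can dwindle long before browning finishes. I know that pattern mainly from one bacterium, and this yeast may differ, so I will keep the later tubes and check its whole curve.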